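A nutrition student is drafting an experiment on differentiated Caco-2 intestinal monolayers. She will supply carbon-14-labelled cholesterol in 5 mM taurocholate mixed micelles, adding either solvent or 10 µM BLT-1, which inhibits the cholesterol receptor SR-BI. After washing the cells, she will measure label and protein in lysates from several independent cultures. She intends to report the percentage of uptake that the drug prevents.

**1. When can a comparison like this miss a large drug effect?**

It happens when the tracer is fluorescent 22-NBD-cholesterol. In Caco-2 cells given such micelles, BLT-1 has no effect on that analogue's uptake, although it blocks more than half the uptake of 21-methylpyrenyl-cholesterol. Someone using fluorescence there should choose the latter and never exclude SR-BI on NBD alone. NBD results also vary between laboratories, so anyone wanting it as a passive-entry control must verify that in their own cells.

**2. Does that difficulty affect her design?**

No. Her tracer is cholesterol itself, labelled with an isotope and carrying no attached dye. Whatever makes the fluorescent analogues disagree, she is already following the molecule she cares about, and she needs no second tracer.

**3. How should she obtain her answer?**

She should subtract background counts and divide by protein. For each culture, percentage inhibition is 100 × (1 − treated uptake / solvent uptake). She should run the experiment as drafted and report the mean across cultures with its confidence interval.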